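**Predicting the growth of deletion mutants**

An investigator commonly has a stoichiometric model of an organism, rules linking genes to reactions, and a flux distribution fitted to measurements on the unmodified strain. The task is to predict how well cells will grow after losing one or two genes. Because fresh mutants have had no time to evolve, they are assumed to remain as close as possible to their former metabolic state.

The decisive choice is how to measure closeness. Minimization of metabolic adjustment (MOMA) sums absolute or squared flux differences. Yet multiplying a reaction's coefficients by θ divides its flux by θ without altering the chemistry. Reactions written with small coefficients become costly to adjust, and the solver diverts material elsewhere. Equivalent models can therefore disagree even about lethality.

Minimization of Metabolites Balance (MiMBl) compares metabolite production rates, in which θ cancels.

1. Split reversible reactions into nonnegative forward and backward parts, in both the matrix S and the reference w.
2. Define each intracellular metabolite's turnover as tₘ(v) = Σᵢ max(Sₘᵢ, 0)vᵢ. Include cofactors, since they help constrain the solution.
3. Minimize Σₘ(pₘ + nₘ), subject to tₘ(v) − pₘ + nₘ = tₘ(w), nonnegative pₘ and nₘ, Sv = 0, flux bounds, and zero flux through disabled reactions.
4. Hold that optimum and minimize Σ|vᵢ − wᵢ|/|wᵢ| over nonzero wᵢ. This sum ignores new routes and flux magnitudes, so it serves only to break ties.
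5. Take the biomass flux as predicted growth.

To verify the implementation, multiply several reactions by arbitrary positive factors, dividing their bounds and reference fluxes accordingly. Neither growth nor optimal distance should move. Inspect for simultaneous forward and backward flux, which creates false turnover, and exclude it with binary direction variables if necessary. Test uniqueness by minimizing and maximizing growth at the optimal distance.

Repeat with other references that fit equally well, because a sizable minority of predictions may change. Exchange rates seldom fix internal fluxes, so use carbon-13 constraints where available.

Scale independence is proven, but evidence for accuracy is thin, and predictions should be checked against known mutants. For genetic interactions, also run growth-maximizing flux balance analysis, which may find fewer but with greater precision. Expect both methods to miss most interactions.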